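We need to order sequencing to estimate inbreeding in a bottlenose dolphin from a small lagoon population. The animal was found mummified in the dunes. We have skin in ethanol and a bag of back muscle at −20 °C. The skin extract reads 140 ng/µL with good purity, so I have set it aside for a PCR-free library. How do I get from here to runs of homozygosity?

Revisit the extract first, because calling those runs needs good coverage, and badly fragmented DNA can undermine the library. A high concentration cannot tell you that DNA is intact. In mummified dolphins, frozen muscle can retain longer fragments than weathered skin, despite giving less DNA. Keep your muscle at −20 °C without ethanol, and extract several deep pieces to make up the amount. Reports on this advantage conflict, so compare both tissues by electrophoresis. Submit the more intact extract, confirm by shallow sequencing that it contains enough dolphin DNA, and then sequence deeply for genotyping.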